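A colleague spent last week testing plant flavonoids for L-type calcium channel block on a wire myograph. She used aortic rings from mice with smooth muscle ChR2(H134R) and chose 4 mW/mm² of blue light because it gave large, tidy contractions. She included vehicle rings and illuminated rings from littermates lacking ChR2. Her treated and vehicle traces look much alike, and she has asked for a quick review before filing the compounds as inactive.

These traces cannot establish inactivity. At that brightness, even complete L-type block would leave most of the contraction standing, apparently because calcium enters through ChR2. Prolonged bright light also alkalinizes ChR2-expressing cells. Her littermate controls lack the channel responsible, so they expose neither problem.

The essential repair is to let a known blocker determine the light level. She should measure irradiance at the ring, then record seven-minute plateaus between 0.01 and 7 mW/mm², concentrating on values under 0.2. She should repeat the series with 1 µM nifedipine, confirmed to nearly abolish KCl contraction. From sigmoidal fits, she can find the highest intensity at which nifedipine removes about 95% of control tension.

The flavonoids then deserve another run on fresh rings below that limit, with nifedipine alongside. She may have to settle for about a third of maximal force. Anything over 0.1 mW/mm² requires evidence that intracellular pH holds steady.

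She should also check that her compounds survive blue light and confirm hits with calcium currents, since drugs acting elsewhere can weaken dim-light contraction too.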